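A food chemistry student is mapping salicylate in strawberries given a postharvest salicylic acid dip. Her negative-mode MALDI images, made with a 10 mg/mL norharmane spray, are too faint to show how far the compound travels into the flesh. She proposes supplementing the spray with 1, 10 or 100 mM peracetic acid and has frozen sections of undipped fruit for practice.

**What might her proposal overlook?** It skips the likely benefit near 5 mM. Typically, 1 mM changes little and 10 mM performs worse than adding nothing.

**What should she run?** She should spray 0, 2, 3.5, 5 and 7 mM over triplicate salicylate spots on undipped sections, seeking an increase at m/z 137.02 that exceeds the scatter. Fruit may behave differently from animal tissue, on which this limited guidance rests.

**What else should guide her choice?** She should check by microscope for small, uniform crystals on the flesh, since these accompany stronger signal. Between equally good levels, she should take the lower.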